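Can a trusted recipe make working cells look incapable? Neuroscientists label scattered neurons by diluting a vector that triggers a fluorescent amplifier. The hippocampal recipe supplies far too little trigger for Purkinje cells in the cerebellum, probably because activation requirements differ among cell types. A richer mixture reveals them.

Likewise, the inhibitor CX-5461 lowers ribosomal RNA precursors in cancer cells, but its ordinary dose can fail when glutamine is missing. Nobody knows why, although a larger dose can work. Both apparent inabilities come from using an amount established somewhere more responsive.

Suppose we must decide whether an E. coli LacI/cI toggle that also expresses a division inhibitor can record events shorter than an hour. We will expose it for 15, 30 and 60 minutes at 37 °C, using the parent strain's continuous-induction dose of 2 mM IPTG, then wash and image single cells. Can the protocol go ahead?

A yes-or-no verdict is being entrusted to one borrowed amount. If the new task has a higher threshold, every sample will read as background, with no hint of how close it came. Sustained induction here stands where the hippocampus and complete medium stood. Three negative time points could lead us to discard a usable recorder.

Revise the protocol first, since how brief a pulse a toggle remembers depends on how concentrated it is. In such a strain, an hour at 2 or 5 mM can fail where half an hour at 10 mM succeeds, although many cells stay off. As the threshold is only roughly known, run each duration at 2, 5, 10 and 20 mM, and add a long positive control. Check for toxicity, wash twice, and allow inducer-free outgrowth before assigning a minimum to each dose.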